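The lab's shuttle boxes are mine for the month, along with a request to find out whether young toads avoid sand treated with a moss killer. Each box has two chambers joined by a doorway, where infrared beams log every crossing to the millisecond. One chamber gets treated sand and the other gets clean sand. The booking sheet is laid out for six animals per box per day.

The usual routine gives each animal an hour, which may end before it has chosen where to rest. I could get 50% for a product that toads clearly avoid over a day, and the confidence interval would not bound that later avoidance. Millisecond timing cannot make up for the missing hours.

I will book one toad per box for 24 hours and compare the percentages of time in the treated chamber with 50%. Since I do not know how long these boxes require, I will plot cumulative occupancy and continue if it is still drifting.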